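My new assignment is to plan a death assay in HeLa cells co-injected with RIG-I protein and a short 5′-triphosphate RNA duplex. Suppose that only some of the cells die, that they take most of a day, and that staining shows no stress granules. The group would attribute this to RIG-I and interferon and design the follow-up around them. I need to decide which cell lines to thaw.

Injected RNA and dying HeLa cells make me think of PKR and TRIF. That pairing matters with long poly I:C, which activates PKR, produces stress granules and kills most cells in roughly six hours. PKR lowers cFLIP and turns a mostly harmless TRIF signal into a fatal one, so crediting RIG-I there would be wrong.

My duplex, though, is short and carries a 5′-triphosphate. It is a RIG-I ligand, delivered with its own receptor. With no granules there would be no sign of the PKR activity on which that cooperation depends, and slow, incomplete death is just what the RIG-I and interferon response gives with this mixture. A panel of PKR, TRIF and double knockouts would be aimed at a different kind of death.

The group's reading fits. I'll inject buffer as the control for needle damage, score nuclear IRF-3 and keep filming long enough to catch late deaths. I'll thaw the parental cells and the IRF-3 and IFNAR1 knockouts, and go ahead with the interferon follow-up.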